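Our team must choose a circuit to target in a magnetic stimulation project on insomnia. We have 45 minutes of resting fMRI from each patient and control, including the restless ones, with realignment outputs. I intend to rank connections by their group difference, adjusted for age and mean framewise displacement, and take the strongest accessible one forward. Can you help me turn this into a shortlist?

Secure the ranking before choosing from it. Patients may shift in bursts while controls sway slowly, and adjusting for average displacement could leave a motion-sensitive connection in first place.

Extract twelve descriptors per displacement trace. Seven are its mean, median, standard deviation, skewness, log maximum, gamma shape and log gamma scale. Three are the Hurst persistence estimates from MATLAB's wfbmesti. The last two use wavelet variance: the proportion within 0.01–0.08 Hz, and the log ratio of that above 0.08 Hz to that within 0.005–0.01 Hz.

Average within people, standardize, and compute principal components. See whether diagnosis relates to descriptors or scores. Remove five components from connectivity by regression, then keep adding components while partial least squares, tested by permutation, still predicts the residuals from the descriptors.

Now rank connections with those covariates and age, alongside your original ranking. Shortlist accessible circuits that hold up in both. Treat those that fall away as uncertain, since adjustment can remove real insomnia effects, and examine breathing and global signal before committing to a survivor.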